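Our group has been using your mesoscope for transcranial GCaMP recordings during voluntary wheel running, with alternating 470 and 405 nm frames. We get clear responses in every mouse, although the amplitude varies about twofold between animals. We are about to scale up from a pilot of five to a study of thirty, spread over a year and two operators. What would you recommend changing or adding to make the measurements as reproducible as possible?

I'd keep the acquisition scheme, check its correction in GFP mice, and put the effort into standardizing the prep and adding a reference response for each mouse. A twofold amplitude range is common through the skull, and usually reflects expression, skull clarity and how much each animal runs.

Before scaling up, image your five pilot mice on three days each, with both operators. If each mouse keeps its rank, the spread is mostly animal or prep, and comparisons within animals will handle much of it. If ranks shuffle, look at behavior and setup first.

Run a few GFP mice with matched expression, prep and analysis at the same time. Through the skull, blood changes at running onset can produce a fast rise and slow decline that 405 nm correction may miss. If the corrected GFP traces are flat, carry on. Otherwise, keep a GFP group throughout and count only responses that clearly exceed it, or consider glass windows, which may reduce the fast artifact but leave the slow one.

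- Fix the age range, zygosity, cap thickness and interval from surgery to imaging. With viral expression, also fix the lot, dose and expression time.

- Warm up the rig for 15 minutes, measure both LED powers at the sample, and take dark frames and a fluorescent standard image each day. Lock the exposure, aperture and binning, and match focus to a saved vessel image.

- Add 30 to 50 trials of a fixed visual or whisker stimulus per session, analyzed during rest. This tracks sensitivity and anchors atlas alignment. Normalize to it only if your manipulation shouldn't affect it, and report the original ΔF/F too.

- Standardize habituation and time of day, record wheel speed and face video, and compare activity at matched speeds. Take the baseline from quiet periods, since a session mean shifts with time spent running.

- Fit the 405 nm correction per pixel and session, and save the coefficients and raw channels.

- Balance groups and sexes across operators and months, blind the operators where possible, and set exclusion criteria and the analysis code in advance.

Treat the mouse as the unit of replication, with operator and batch in the model. Plot the standard's brightness and the reference responses monthly, so you catch drift while it has affected only a few animals.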